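## Premixed plasmids do not guarantee co-expression

When you lipofect three premixed plasmids, only about half of the expressing cells detectably express all three. With four plasmids, only about a third express all four. Tripling or quadrupling the DNA and lipid does not improve either share. Each reporter is also about half as bright as when transfected alone, even with a full dose of each plasmid.

This happens in A549 cells with Lipofectamine 2000. Watch for it whenever you transiently transfect three or more plasmids and your conclusion requires all of them in the same cell, as with a multisubunit complex, pathway or genetic circuit. Treating every fluorescent cell as complete overcounts the cells known to express the whole set, and raising the lipofection dose wastes material.

## Plenty of plasmid, incomplete expression

Lipofected cells are not short of total plasmid. Even non-expressing cells average thousands of copies, though not necessarily in the nucleus, and extra DNA raises copy number without raising co-expression.

Why cells show only some reporters, and why brightness halves, is unknown. Some seemingly incomplete cells may express a reporter too faintly to detect.

## Give each plasmid its own color

A workable way to identify complete cells is to gate on every plasmid:

1. Put a distinguishable reporter on each, such as eCFP, eGFP, mOrange and mCherry.
2. Use single-plasmid transfections for spectral unmixing.
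3. Set each gate with a control transfected with every plasmid except that one.
4. Count or sort cells positive for all reporters, and size the experiment from that fraction.

This is not known to give better downstream results than gating on one chosen marker. To see whether one marker is enough, run a multicolor pilot with your own cells and protocol. Measure the share positive for all reporters among cells showing your intended marker.

## Extra DNA does help electroporation

Electroporation also gives incomplete co-expression, with an even smaller complete share, but brightness largely holds and dose matters. Use 2 µg of each plasmid per million cells rather than 2 µg in total. This gives about five to twenty times as many complete cells, although they remain only about a fifth or a sixth of expressing cells. For lipofection, stay at 2 µg in total per million cells.

## Choosing your gate

These proportions apply to unoptimized protocols and matched plasmid backbones, one day after transfection. With other cells, reagents, timings, backbones or optimized protocols, or with only two plasmids, run the pilot before assuming co-expression. Keep a single-marker gate if it yields a complete share high enough for your purpose. Otherwise, gate on every reporter.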